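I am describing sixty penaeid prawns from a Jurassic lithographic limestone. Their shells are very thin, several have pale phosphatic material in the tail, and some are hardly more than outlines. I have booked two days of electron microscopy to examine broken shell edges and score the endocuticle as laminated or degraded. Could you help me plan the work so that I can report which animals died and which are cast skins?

A cast skin contains no muscle, whereas its cuticle can be as finely laminated as that of a dead prawn. Your scoring would therefore risk turning moults into carcasses. The lamination rule rests on limited evidence from thick-shelled lobsters, and here it cannot justify even "probable carcass". Work on the whole fossils first.

1. Establish whether comparable prawns from the same beds routinely preserve muscle, beginning with that pale material. Everything else depends on this, because an empty body indicates a moult only where a carcass would have kept its muscle.

2. Search all sixty under visible light and 365 nm ultraviolet. The faint outlines should become clearer, but both cuticle and muscle luminesce, so brightness is no identification.

3. For each apparently empty prawn, collect emission spectra from several spots of about one square millimetre through a 410 nm long-pass filter. Divide each spectrum by its maximum and compare it with known muscle and cuticle from your limestone. Muscle may add a broad band at 500–700 nm, though your own references must decide. A moult should match cuticle at every spot.

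4. Record what has come apart. A missing carapace with sternum, limbs and pleon still joined suggests moulting. Decay tends to loosen the carapace and then detach the whole cephalothorax from the pleon. Since exposed carcasses also lose carapaces, require signs of quiet water and rapid covering by sediment or mats.

5. Assign "carcass" wherever there is muscle. Assign "moult" to well-exposed bodies lacking the expected muscle, most confidently with selective carapace loss. Leave the others indeterminate, and list the evidence for each. If muscle proves rare, only articulation and burial context remain, and more will go unassigned.

Then use your microscope days to compare the two groups. Nobody knows how often lamination misleads, and this will check it for your species.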